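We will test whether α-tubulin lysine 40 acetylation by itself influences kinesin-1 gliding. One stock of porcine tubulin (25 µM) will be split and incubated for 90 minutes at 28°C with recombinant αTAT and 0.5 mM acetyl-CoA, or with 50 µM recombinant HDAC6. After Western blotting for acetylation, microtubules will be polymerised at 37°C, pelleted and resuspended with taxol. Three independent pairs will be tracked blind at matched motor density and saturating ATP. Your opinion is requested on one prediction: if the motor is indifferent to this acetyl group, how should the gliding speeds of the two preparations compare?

αTAT transfers an acetyl group from acetyl-CoA to lysine 40 of α-tubulin, and HDAC6 removes it. That residue faces the microtubule lumen, whereas kinesin walks on the outside, where its gliding speed at saturating ATP mainly reflects its own stepping cycle.

Detyrosination and polyglutamylation affect the exposed tubulin tails and can influence kinesin, so a difference in either would complicate the comparison. However, changing them requires specific carboxypeptidases or ligases, and neither recombinant enzyme has those activities. Both preparations come from one stock, so they inherit the same isotypes and tail modifications. Polymerisation and pelleting then select assembly-competent tubulin and leave soluble reagents behind. There is little reason to expect the tails to differ, and the Western blot will establish the intended contrast in acetylation.

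With motor density matched and tracking blinded, a motor indifferent to this acetyl group should move both preparations at the same speed within experimental error. The velocity distributions should overlap, with no consistent difference across the three pairs.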